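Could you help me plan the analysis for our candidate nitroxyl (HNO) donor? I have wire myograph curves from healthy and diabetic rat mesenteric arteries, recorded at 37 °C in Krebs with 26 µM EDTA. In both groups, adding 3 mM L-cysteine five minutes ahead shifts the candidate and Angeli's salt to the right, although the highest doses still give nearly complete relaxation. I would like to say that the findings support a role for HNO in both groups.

You can go ahead with that interpretation. This experiment runs into trouble in buffer without a chelator, where cysteine may miss a real HNO donor in healthy arteries while still working in diabetic ones. You had EDTA present, and each group has its own successful positive control, so that concern does not apply.

I would analyze the existing curves as follows.

1. Estimate pEC50 and maximal relaxation for each animal under each condition, keeping the healthy and diabetic groups separate.
2. Take control pEC50 minus pEC50 with cysteine, and raise 10 to that power to express it as a fold shift.
3. Tabulate the pEC50 differences and the changes in maximum for both agents, with confidence intervals.

Do not worry about the preserved maximum. A rightward shift is sufficient evidence of inhibition, and these vessels can still relax almost fully when scavenging is working.

Keep the word "support" in your conclusion. Cysteine can also inhibit relaxation to other agents, such as Na2S and GYY4137, so sensitivity to it does not prove that HNO is responsible.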